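In the worked-up crude from emodin and oleum (fuming sulfuric acid), di- and trisulfonated products disappear within about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid by proton NMR. Treating the first spectrum as final would therefore have you separating a temporary mixture or abandoning a usable reaction.

The extra sulfonic acid groups come off, possibly through hydrolysis by residual acid and water. The crude mixture already changes with time, and whether complete conversion needs this solvent pair isn't established.

This recipe gives roughly a three-quarters yield, though it is not known to beat milder sulfonation or immediate purification.

1. Add oleum (8 mL) dropwise to emodin (270 mg, 1.0 mmol) over 15 minutes, and stir for 24 hours at room temperature.
2. Pour carefully onto ice, extract with ethyl acetate (3 × 30 mL), dry over sodium sulfate and evaporate.
3. Stir in acetonitrile/hexane for three hours at room temperature, recording proton NMR spectra beforehand and after one and three hours.
4. Purify on silica with 10:1 ethyl acetate/ethanol.

Expect three aromatic protons and a calculated [M−H]⁻ mass peak at m/z 349.0024. These fit monosulfonation, but confirm the exact structure by carbon and two-dimensional NMR.

To check conversion in your batch, take a quantitative proton spectrum of a weighed portion of fresh crude with an internal standard. Stir an equal portion in acetonitrile/hexane for three hours, evaporate all of it without heating, and measure it the same way. If the monosulfonic acid grows as the others vanish, keep the step. If conversion is partial, follow it longer, and if the unsulfonated parent appears, stop sooner. If signals vanish without a gain in product, look for precipitation or decomposition. If nothing changes, separate the mixture or adjust the sulfonation.

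The behavior isn't established in other solvents or for related compounds, such as other hydroxyanthraquinones, phenols and naphthols, so run the same check there. If you want di- or trisulfonated emodin, skip the stir, try prompt purification, and check whether the product survives standing.

Halogenated or nitrated emodin has no sulfonic acid groups to lose. Adjust reagents and conditions there as usual, although several partly substituted products still come as mixtures.

If your sulfonation crude already contains only the wanted monosulfonic acid, purify directly. If you want that product and oleum has given you an emodin mixture, stir and measure again before separating it.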